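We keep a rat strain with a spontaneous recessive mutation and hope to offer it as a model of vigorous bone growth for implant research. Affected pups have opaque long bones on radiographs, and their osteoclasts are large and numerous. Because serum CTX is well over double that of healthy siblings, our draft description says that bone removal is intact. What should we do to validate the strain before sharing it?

Hold that description until you have seen these osteoclasts excavate bone. In dense-boned, osteoclast-rich mice, CTX can be this high while the cells are almost inactive, likely because there are so many of them. Your rats could be the same. A CTX/TRAcP 5b ratio cannot settle it, since one fault may suppress both resorption and TRAP secretion.

1. Scan young pups by microCT. If bone occupies the marrow space, collect spleen cells from both affected and healthy siblings, about six of each, before the affected pups decline.
2. Pilot the culture with healthy cells, because these conditions come from mice. Use 24-well plates with one million splenocytes per well, 25 ng/ml M-CSF, and 50 ng/ml RANKL, changing medium on alternate days. From variation among healthy rats, fix the lowest ratio you will accept as normal.
3. Grow both groups for seven days on a mineral coating to test dissolution. Grow them longer on bone slices, assaying medium CTX to test collagen digestion.
4. Count multinucleated TRAP-positive cells in companion wells, clear the test surfaces with 10% bleach, and measure the eroded area.
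5. Calculate resorption per osteoclast for each rat, then the affected/healthy ratio with its confidence interval.

An interval wholly under your limit means failed resorption, whatever the blood shows. One crossing it calls for more rats, while scarce osteoclasts point to a differentiation problem. An interval above the limit on bone shows capable cells, though it cannot exclude inhibition inside the animal. Advertise increased growth only if calcein labeling or similar evidence demonstrates it.

To support a defect, look for stunted ruffled borders or weak acidification with acridine orange. If osteoid is thick or metaphyses are cupped, check calcium, parathyroid hormone, and gastric pH for accompanying rickets.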